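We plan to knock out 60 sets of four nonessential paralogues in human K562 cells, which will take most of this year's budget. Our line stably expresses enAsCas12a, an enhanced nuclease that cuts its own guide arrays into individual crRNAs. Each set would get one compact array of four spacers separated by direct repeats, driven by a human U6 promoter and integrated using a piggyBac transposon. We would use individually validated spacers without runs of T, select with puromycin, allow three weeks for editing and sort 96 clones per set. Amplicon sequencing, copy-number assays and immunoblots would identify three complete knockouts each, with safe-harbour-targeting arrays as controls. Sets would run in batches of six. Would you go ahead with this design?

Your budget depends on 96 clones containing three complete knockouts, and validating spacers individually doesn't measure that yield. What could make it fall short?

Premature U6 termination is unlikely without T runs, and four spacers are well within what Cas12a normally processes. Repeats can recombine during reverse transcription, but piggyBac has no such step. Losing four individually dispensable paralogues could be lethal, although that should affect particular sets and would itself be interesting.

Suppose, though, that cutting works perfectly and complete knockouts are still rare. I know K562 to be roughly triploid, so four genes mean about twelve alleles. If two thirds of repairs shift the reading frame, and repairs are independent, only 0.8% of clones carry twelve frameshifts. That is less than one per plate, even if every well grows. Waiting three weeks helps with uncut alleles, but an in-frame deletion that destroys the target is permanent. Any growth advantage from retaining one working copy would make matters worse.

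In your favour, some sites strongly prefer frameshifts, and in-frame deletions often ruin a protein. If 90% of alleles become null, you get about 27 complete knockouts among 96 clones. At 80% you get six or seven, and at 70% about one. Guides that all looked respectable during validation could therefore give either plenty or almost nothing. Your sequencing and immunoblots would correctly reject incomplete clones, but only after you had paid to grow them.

How much would that put at risk, though? You already run the sets in batches of six, so a general shortfall would show when only a tenth of them had been attempted. A set that comes up short would need more clones or a replacement spacer, with the design left intact. My sums also treat alleles as independent, whereas cells with plentiful nuclease and guides tend to be cut at every site. That does not prevent in-frame repair, but it concentrates editing in the same clones, and your validated spacers, selection and three weeks of expression all favour thorough cutting.

Nor do I see a reason to alter the construct. It is a short transcript from a human U6 promoter in human cells whose nuclease processes such arrays. Copy-number assays cover deletions hidden from sequencing, immunoblots cover residual protein, and three clones with safe-harbour controls guard against clonal quirks and the effects of cutting.

Yes, I would go ahead as designed, accepting that some sets may need a second sort. Results with compact arrays vary between laboratories and hosts, so check the complete-knockout rate in the genotypes you will already have from the first batch. Freeze a vial of each edited pool so that more clones are easy to obtain.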